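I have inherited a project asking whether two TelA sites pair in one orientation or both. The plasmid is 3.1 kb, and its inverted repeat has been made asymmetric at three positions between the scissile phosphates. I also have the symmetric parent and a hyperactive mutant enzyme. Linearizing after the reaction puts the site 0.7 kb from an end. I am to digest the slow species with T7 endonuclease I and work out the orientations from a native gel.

These band patterns arise when TelA joins two sites into a junction and the nuclease cuts it apart. Two opposing cuts leave arms paired, giving 3.1 kb for unlike arms, or 1.4 and 4.8 kb for like arms. My orientation readout depends on those pairs surviving.

They may not. At perfect repeats, hyperactive TelA junctions give mainly lone arms even in mild digests, apparently through four-strand cleavage. One asymmetric position changes little. With three, the same plasmid can give either clear pairs or mainly lone arms, for unknown reasons. I must therefore be ready for dominant bands at 0.7 and 2.4 kb, which say nothing about orientation.

Since the evidence is thin, I will test my own mutant first. I will react both plasmids while negatively supercoiled, linearize, and purify each slow species so that leftover substrate cannot mask the 3.1 kb product. All will receive identical digests, alongside nuclease-free junction and digested unreacted linear DNA as controls.

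If lone arms prevail, I will lower the dose and take a time course. If pairs still do not show clearly, I will report orientation as undetermined.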